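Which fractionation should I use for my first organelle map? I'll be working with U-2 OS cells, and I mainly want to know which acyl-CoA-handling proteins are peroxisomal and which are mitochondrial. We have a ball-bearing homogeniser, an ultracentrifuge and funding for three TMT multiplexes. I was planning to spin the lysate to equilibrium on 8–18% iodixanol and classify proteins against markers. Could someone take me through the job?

For that pair, try finely stepped differential centrifugation first. In gently lysed osteosarcoma cells it separates peroxisomes from mitochondria better than your proposed gradient, where they run close and separate well only in later principal components. The gradient isn't giving wrong answers: proteins classified by both methods get the same assignment for these organelles. With its separate chromatin preparation it also resolves more overall, but fractionation takes about three times as long.

Labs do get different results. In mouse liver, pelleting followed by denser iodixanol separates the two well, and the reason for the disagreement is unknown. So check your own preparation before spending your tags.

1. Homogenise gently in isotonic sucrose without detergent.
2. Spin out unbroken cells at 200 × g.
3. Spin the supernatant at successively higher forces, saving nine pellets and finishing at 120,000 × g. Save the last supernatant too. The pellets needn't be pure, since you classify on the pattern across them.
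4. Blot all ten pilot fractions for mitochondria, peroxisomes, endoplasmic reticulum (ER), lysosomes and endosomes. ER lies near peroxisomes and lysosomes near mitochondria, although their markers still classify well. In another human line, endosomal proteins follow the peroxisome profile, so matching it isn't proof of location.
5. Once the blots look good, put each replicate into one multiplex. Divide each protein's fraction values by their sum.
6. Using the full profiles, score each compartment pair as the mean distance between marker sets divided by the mean distance within each. A score near one is poor.
7. Look past the first two principal components before concluding that anything overlaps.

If the markers do overlap, pilot pelleting followed by denser iodixanol, such as 20–27.5% steps, or report a combined class. If your two organelles separate reproducibly from each other and from ER, lysosomes and endosomes, build the map from the pellets.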